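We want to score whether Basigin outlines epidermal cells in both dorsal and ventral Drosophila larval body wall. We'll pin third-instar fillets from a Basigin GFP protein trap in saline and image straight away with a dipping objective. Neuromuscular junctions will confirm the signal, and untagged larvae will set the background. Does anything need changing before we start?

Best answer: Letting one tissue certify detection in another can be risky, because a probe's docking site may be open in the first and blocked in the second. With rat anti-Basigin, fixed fillets show bright junctions and falsely empty epidermis, possibly through masking. That stain calls for 15 minutes of primary before fixation, and Tween-20 rather than Triton afterwards.

However, that failure requires an antibody trying to bind fixed tissue. Your fillets are alive, and the light comes from GFP built into the protein, so there is no binding step to obstruct. Go ahead with your plan, imaging both regions at matched settings and scoring tagged Basigin against the untagged background.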